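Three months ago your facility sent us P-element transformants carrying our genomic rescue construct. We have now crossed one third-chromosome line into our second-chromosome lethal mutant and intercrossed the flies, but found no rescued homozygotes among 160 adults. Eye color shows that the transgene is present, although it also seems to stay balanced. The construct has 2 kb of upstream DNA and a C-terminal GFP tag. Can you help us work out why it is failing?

I'd first suspect a second lethal on the mutant chromosome or a poorly expressing insertion. Full rescue in a balanced intercross would give roughly 40 to 53 homozygotes among 160, so zero isn't chance.

1. A background lethal would kill homozygotes even if the construct works. Test rescue with your allele over a deficiency or an independent allele.

2. This insertion may express too weakly. Staying balanced suggests that its chromosome is homozygous lethal, so you are probably testing only one copy. Try two or three independent lines, and combine two for a double dose. If you have only one, remobilize it with transposase.

3. The construct may lack enhancers beyond the 2 kb, or downstream. Compare anti-GFP staining with the endogenous pattern. If the same tissues are missing in several lines, use a larger fragment or BAC.

4. The tag may disrupt function, particularly if the protein has a C-terminal targeting motif. If expression looks right but no line rescues, resequence the plasmid, then try an untagged version.

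Set up the deficiency crosses with several lines now, and stain while you wait. Use a GFP balancer to check when the mutants die, too, since later death with the transgene indicates partial rescue and makes extra copies worth trying.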